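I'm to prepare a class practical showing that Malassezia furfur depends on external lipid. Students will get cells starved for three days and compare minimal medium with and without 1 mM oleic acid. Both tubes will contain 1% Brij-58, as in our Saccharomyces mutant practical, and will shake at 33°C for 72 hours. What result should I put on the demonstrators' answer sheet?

Starvation sounds dangerous for the inoculum, but it lasts only three days, which roughly three quarters of these cells should survive.

However, we're swapping the organism while keeping the substance that carries its food. That substance is part of the cells' environment, and a new species may not thrive with it. Then the positive condition fails along with the negative, and the contrast disappears.

For this pairing the outcome is known, though the explanation isn't. Starved M. furfur doesn't grow on oleic acid in Brij-58, however well Saccharomyces synthase mutants do. The honest answer would be two clear tubes, and students would decide that oleic acid can't feed it. The faint growth in older recipes may just have been lipid carry-over.

I'll put 1% Tergitol NP-40 in both tubes instead. One gets a tenfold dilution of 10 mM oleic acid in 10% Tergitol, warmed and filtered, and the other gets the same dilution of detergent alone. After a rehearsal with our strain, the sheet should read "turbid with oleic acid, clear with Tergitol only".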